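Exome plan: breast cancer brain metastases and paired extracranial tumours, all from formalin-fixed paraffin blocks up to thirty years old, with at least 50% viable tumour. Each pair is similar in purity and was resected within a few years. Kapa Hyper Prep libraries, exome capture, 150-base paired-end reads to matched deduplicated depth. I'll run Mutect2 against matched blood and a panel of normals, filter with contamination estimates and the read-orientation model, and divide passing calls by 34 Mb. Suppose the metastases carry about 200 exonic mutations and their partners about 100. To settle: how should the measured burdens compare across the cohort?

Formalin and long storage promote cytosine deamination, producing false C>T calls, so could damage in the older blocks obscure the difference? These artefacts mostly have low allele fractions and appear in one read orientation, which is what the orientation model filters. Partners are also similar in block age and share the same preparation, so what remains should affect both about equally. Even an illustrative 20 surviving artefacts per sample would give 220 versus 120, preserving the gap and only reducing the ratio to about 1.8. Erasing the gap would take about 100 extra false calls selectively in the extracranial tumours, and nothing here suggests that.

Matched purity and deduplicated depth give similar sensitivity within each pair. I'll compare burdens by patient, using a Wilcoxon signed-rank test and the median paired ratio.

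Individual pairs will scatter, but across the cohort the brain metastases should show roughly twice the burden, at about 5.9 mutations per Mb against 2.9 in their extracranial partners.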